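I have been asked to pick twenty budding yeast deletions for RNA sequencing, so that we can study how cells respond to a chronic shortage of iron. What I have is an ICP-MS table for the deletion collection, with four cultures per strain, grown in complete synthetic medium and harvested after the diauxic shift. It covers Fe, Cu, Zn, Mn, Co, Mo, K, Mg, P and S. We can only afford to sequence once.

Everything depends on my choosing strains that really are short of iron. Sorting on Fe could lose the best ones, because a high-affinity uptake mutant can hold Fe, Cu, Co, Mn and Zn statistically steady while its molybdenum rises. That pattern rests on a single screen in synthetic medium, and iron or copper does fall in other labs' hands. I will look at our fet3, ftr1 and ctr1 rows first to see which applies.

After correcting for biomass and plate, I will compute Z = (value − reference median) / robust SD. I will keep anything with Mo above 3.5, or Fe or Cu below −3.5, adjusting for control recovery and false discoveries.

My first reading of high Mo, even beside normal Fe, will be iron deficiency, possibly from poor copper supply. The main rival is mitochondrial dysfunction, especially if K and Mn are down.

Before booking the sequencer, I need to check growth on glycerol and under iron chelation, iron-regulon induction, and whether added iron or copper restores growth and Mo. Confirmed strains get the slots.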